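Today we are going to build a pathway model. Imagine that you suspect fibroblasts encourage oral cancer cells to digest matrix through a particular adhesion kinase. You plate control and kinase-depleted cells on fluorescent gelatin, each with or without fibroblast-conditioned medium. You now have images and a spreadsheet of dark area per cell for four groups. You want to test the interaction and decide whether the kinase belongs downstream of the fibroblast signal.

Your interaction is a difference of differences: the response to medium in depleted cells, minus the response in controls. Any error that varies among the groups can go straight into it.

Now suppose that depleted cells tug the gelatin until it splits, and conditioned medium eases that tugging. Your spreadsheet counts the splits as digestion. You could draw an arrow in your pathway because of mechanical damage.

So go back to the raw pictures from all four groups, code them, and put actin alongside. Look for abrupt gaps with bright, gathered gelatin at their edges. Exclude those gaps and folds before you estimate background or threshold. Use one threshold, divide digested area by nuclei in the regions you kept, and only then test the interaction across independent experiments.

Show the torn area and the fraction of cells lost in each group. Run the test without exclusion too, since you may have removed your strongest responders. These visual rules are unvalidated, so check with GM6001, which should suppress digestion and leave splits. If one group remains unscorable, you cannot estimate that interaction.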